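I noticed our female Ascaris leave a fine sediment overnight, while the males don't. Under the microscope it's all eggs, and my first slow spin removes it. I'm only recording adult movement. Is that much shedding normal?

Yes, that's normal. A mature female Ascaris can release around 200,000 eggs a day and keeps laying in culture, which is easily enough to leave a visible sediment overnight. It doesn't mean the worms are distressed, and for movement recordings you don't even need the spin.

Just change the medium daily and move the worms into fresh, prewarmed medium before recording, so stirred-up eggs don't cloud the picture. Give both sexes the same settling time, around 15 to 30 minutes, since handling and temperature affect movement.

Do take care with the waste. Freshly laid eggs aren't infective, but they can become so after a few weeks at room temperature and survive routine disinfectants, including bleach. Autoclave the sediment and spent medium, and wipe up spills promptly, as the eggs are sticky.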